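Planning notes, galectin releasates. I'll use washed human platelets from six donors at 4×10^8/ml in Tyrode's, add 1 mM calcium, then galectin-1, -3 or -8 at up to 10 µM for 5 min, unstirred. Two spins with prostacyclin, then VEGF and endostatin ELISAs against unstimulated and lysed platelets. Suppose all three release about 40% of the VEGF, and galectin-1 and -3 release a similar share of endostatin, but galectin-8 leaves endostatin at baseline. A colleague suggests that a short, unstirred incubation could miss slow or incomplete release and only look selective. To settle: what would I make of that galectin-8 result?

Let's put the rates side by side. Activated platelets discharge alpha granules over roughly tens of seconds to a few minutes, and we allow 300 seconds. At 10 µM we have about 15 million galectin molecules per platelet, already mixed in, so neither supply nor diffusion should limit binding. Stirring mainly promotes aggregation and the secretion that it reinforces.

Could we still be catching a weak, unfinished response? Galectin-8 releases 40% of the VEGF, just as the others do, so we are comparing matched responses. If it were simply slower overall, VEGF would lag too. If endostatin were inherently slow to emerge, galectin-1 and -3 would not release about 40% in the same unstirred window. For timing to explain the gap, endostatin would have to be delayed many times over with galectin-8 alone, which is itself selectivity. The other galectins also show that the ELISA can resolve a release of this size above baseline.

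We should therefore read this as agonist-selective release: under these conditions, galectin-8 releases VEGF without detectable endostatin, while galectin-1 and -3 release both. The colleague's objection does not explain it away. A time course would tell us whether endostatin follows later, and we would not claim separate granule populations from these data, but the five-minute difference stands.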